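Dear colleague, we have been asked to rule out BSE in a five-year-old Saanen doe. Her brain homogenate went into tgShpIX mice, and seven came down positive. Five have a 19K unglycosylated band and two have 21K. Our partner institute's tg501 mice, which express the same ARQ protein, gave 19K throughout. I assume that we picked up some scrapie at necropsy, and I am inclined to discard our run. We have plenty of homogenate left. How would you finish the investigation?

Keep your run. BSE itself can give a 21K minority in tgShpIX while staying uniformly 19K in tg501, so your split does not establish contamination. Scrapie can also produce 19K. What separates them better is how well they transmit across hosts.

Test aliquots of that homogenate in ARQ, VRQ and bovine PrP mice, each with BSE and scrapie references. Drop negatives lost before day 100. Multiply each line's fraction positive by a score for the positives' mean survival: 1.00 under 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive hundred-day intervals, and 0.17 from day 600. If VRQ comes out below both other lines, flag the doe as BSE-like.

Blot each positive brain and count 19K, 21K and mixed patterns. In bovine PrP mice, predominantly diglycosylated PrPSc supports BSE, whereas scrapie-derived 19K is much less glycosylated.

Exclude BSE only if efficiencies and blots both favour scrapie. Disagreement, or weak transmission everywhere, is inconclusive. The supporting evidence is narrow and low titre can distort the ranking, so confirm that your references separate.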